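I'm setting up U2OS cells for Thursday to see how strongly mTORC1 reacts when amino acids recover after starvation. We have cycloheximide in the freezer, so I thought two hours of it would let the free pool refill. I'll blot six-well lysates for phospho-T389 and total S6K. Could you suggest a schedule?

Leave the cycloheximide in the freezer. It halts production of NPRL2, part of the GATOR1 brake on mTORC1, so phosphorylation could climb regardless of amino acids. Overexpressed, tagged NPRL2 halves about every 15 minutes, though the native protein may be steadier.

On Thursday, starve for 50 minutes, then supply warm, pH-neutral amino acids, including glutamine, at normal medium concentrations. Hold glucose and any dialyzed serum constant. Harvest 10 minutes later and compare the phospho-T389 to total S6K ratio against starved wells given a mock addition.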